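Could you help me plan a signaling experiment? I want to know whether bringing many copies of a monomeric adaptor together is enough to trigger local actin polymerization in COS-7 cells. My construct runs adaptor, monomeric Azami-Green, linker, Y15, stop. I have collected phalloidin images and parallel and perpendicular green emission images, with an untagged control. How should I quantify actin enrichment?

Establish that the adaptor clusters before you score actin. Your protein terminates in Y15, a position where the tag can work poorly, so a negative result would say little about signaling.

Put Y15 first, followed by a short glycine linker. If that end of the adaptor must stay free, keep your order and add HA after Y15. This guidance has little testing across cargoes, so compare both versions with yours at similar expression, including a control with a central proline in the tag.

Remove untransfected-cell background from the parallel (I∥) and perpendicular (I⊥) images, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is your detector correction. Anisotropy below the controls suggests clustering even in evenly fluorescent cells. Confirm it by lysate pelleting.

Your monomeric fusion may never make visible spots by itself. To obtain sites you can measure, co-express N-terminally tagged tetrameric Azami-Green as a scaffold, with a nuclear export signal if needed. Verify adaptor recruitment by antibody staining, then divide phalloidin intensity at granules by that in nearby cytoplasm and compare with scaffold-only cells.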